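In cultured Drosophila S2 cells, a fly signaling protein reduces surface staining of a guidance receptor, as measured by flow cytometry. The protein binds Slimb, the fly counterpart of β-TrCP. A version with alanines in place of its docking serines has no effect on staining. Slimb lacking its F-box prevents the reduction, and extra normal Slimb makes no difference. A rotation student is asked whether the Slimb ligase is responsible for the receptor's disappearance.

**1. What would most people try first, and how far does it get them?**

Most would count the alanine mutant and truncated Slimb as two confirmations, perhaps adding a blot to show equal expression of the Slimb constructs. Yet one treatment erases the binding site and the other occupies it, so both could keep a different partner away. Equal bands say nothing about how long each construct stays bound. The student can claim only that the effect needs the motif and is inhibited by a fragment that binds it.

**2. How should the student examine the cells' own Slimb?**

Flies have one such gene, so there is no second paralog to remove as there is in mammals. Treat cells with two nonoverlapping double-stranded RNAs separately, alongside an irrelevant control RNA. Quantify Slimb loss and confirm that turnover of a known target, such as Armadillo, is blocked.

Within each treatment, divide staining with the signaling protein by staining with empty vector. This corrects for changes caused by depletion alone. A quotient of one means the effect is gone, the control quotient means it is intact, and anything between means it is weakened. Assess total receptor and its signaling separately. If the effect vanishes, rescue it with RNAi-resistant Slimb. If it remains, record that without claiming independence, since a little Slimb may be enough even when Armadillo accumulates.

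**3. Which result deserves the most weight?**

A knockout with re-expression does. Delete the gene, conditionally if necessary, and compare the normal and alanine proteins side by side. If their difference disappears without Slimb and comes back with it, the motif acts through the ligase in these cells. A difference that remains supports another function for the motif. The reasoning is borrowed from Vpu in human cells, where results are mixed, so the fly answer must be measured directly.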